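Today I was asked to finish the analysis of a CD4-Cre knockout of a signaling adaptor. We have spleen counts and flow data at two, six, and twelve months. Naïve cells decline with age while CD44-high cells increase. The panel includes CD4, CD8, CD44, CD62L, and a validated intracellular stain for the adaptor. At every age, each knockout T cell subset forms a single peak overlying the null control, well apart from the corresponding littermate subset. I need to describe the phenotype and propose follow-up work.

The first thing I need to know is whether the CD44-high cells are mutant. When deletion puts T cells at a disadvantage, the few that Cre misses can expand and pass for a new memory population. Those cells would still make the adaptor. Our stain measures it cell by cell in naïve and CD44-high subsets of both lineages, at every age, and there is no positive population. I can take these cells as mutant and analyze them in the ordinary way.

1. I will gate live, single T cells, separate CD4 from CD8, and divide each lineage into naïve, CD62L−CD44+, and CD62L+CD44+ subsets.

2. I will multiply each subset's fraction of live cells by the viable spleen count and compare genotypes at each age, treating each mouse as one replicate. This will show how much of the CD44-high increase is a gain in number and how much reflects the shrinking naïve pool. The counts need no correction for undeleted cells.

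3. I will propose a 14-day BrdU pulse and a 60-day chase in young mice. Label uptake and loss will help separate reduced production of naïve cells from poor persistence.

4. I will transfer dye-labeled naïve cells from young knockouts and controls into Rag-deficient hosts. Checking at day 2 will show whether they reach the lymphoid organs, and days 4 to 7 will show whether they divide and raise CD44.

5. I will write that adaptor-deficient T cells shift toward a memory phenotype with age. Altered differentiation and homeostatic expansion of mutants are both plausible, and the present data do not choose between them.

If the group later wants to know about antigen-specific memory, I will suggest inducible deletion after a primary response. For now, I can start on the counts with the files I already have.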